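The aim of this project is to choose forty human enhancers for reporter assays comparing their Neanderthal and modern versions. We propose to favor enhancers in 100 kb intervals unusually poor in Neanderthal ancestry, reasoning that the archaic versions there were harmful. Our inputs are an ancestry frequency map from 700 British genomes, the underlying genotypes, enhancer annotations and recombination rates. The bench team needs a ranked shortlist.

Before ranking anything, we will test whether 100 kb features survive a change of caller. We will rebuild the map with three callers, using mean posteriors and thresholded calls, then correlate their evenly gridded, maximal overlap Haar wavelet coefficients scale by scale.

For ancestry this ancient and sparse, we anticipate poor concordance until several megabases. Errors may also be directional: short tracts escape detection where recombination is high, potentially creating false depletions and a negative correlation with recombination. That explanation is unproven, so we will inspect the sign in every version. If only broad scales replicate, we will shortlist broad regions and choose enhancers within them on functional evidence.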